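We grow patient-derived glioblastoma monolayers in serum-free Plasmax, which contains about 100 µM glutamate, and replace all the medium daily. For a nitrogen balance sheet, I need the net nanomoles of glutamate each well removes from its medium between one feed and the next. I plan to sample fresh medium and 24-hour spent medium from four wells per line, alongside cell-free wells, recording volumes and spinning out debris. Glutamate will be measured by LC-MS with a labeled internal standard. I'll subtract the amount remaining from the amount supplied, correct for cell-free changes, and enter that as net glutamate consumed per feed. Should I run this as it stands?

At 100 µM, each milliliter supplies 100 nanomoles of glutamate, so a two milliliter well receives about 200. With a labeled internal standard and precision of a few percent, changes of roughly 10 to 20 nanomoles should be measurable. A few hundred thousand cells exchanging several nanomoles per hour between them would comfortably exceed that in a day.

Fast uptake could nearly empty the well before the next feed. That would spoil an estimate of uptake rate or capacity, but the balance sheet asks for the amount removed per feed, which is the same whether removal takes six hours or twenty-four. Glioblastoma cells can also export glutamate in exchange for cystine while taking it up through other transporters. Again, the subtraction gives the requested net quantity, and a line that releases more than it removes simply has a negative entry.

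Evaporation could shift concentrations by several percent, but recorded volumes take care of that. Glutamine is several times more plentiful than glutamate, yet its spontaneous breakdown over one day is modest, mainly yields pyroglutamate, and is covered by the cell-free wells. There are no serum enzymes to add further conversion. Spinning removes cells and debris that could release glutamate during extraction, while anything that leaked during culture is a real return to the medium and belongs in the balance.

None of these effects is likely to undermine the measurement as defined. The plan can be run as it stands with good confidence, and the corrected difference entered, with its sign, as net glutamate consumed per well per feed.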